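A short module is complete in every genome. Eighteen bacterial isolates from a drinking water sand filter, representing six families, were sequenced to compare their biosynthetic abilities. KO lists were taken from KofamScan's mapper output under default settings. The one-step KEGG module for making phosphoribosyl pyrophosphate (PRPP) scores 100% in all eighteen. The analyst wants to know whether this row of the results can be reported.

A row like this appears whenever every genome has a protein assigned to the module's single KO. The result is therefore as sound as the rule that admitted those assignments.

That rule is unsafe when an annotator accepts arbitrary matches to KOfam profiles with no bit score threshold, as MicrobeAnnotator v2.05 does. Chance matches can then fill short modules across unrelated families, and the affected KOs must be discarded or rescored before completeness is calculated.

These lists, however, came from KofamScan's default mapper output. It makes no assignments from profiles without thresholds, and each reported KO has met its profile's cutoff. An additional removal step would change nothing. Recovering homologs that narrowly missed a cutoff could not change this row either, because no genome has a gap in it.

Report the module as complete in all eighteen isolates, citing the KofamScan version and database release. PRPP is a precursor of nucleotides, histidine and tryptophan, so nearly all free-living bacteria are expected to make it. No corrective action is needed.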